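Total iron is used to gauge the harvest of magnetic particles from bacteria. Intact cells are also magnetic, however, and can stay with the particles through purification. Poor cell breakage can then seem to improve yield, probably because those cells bring their own iron. Whatever accompanies a product can be counted as product.

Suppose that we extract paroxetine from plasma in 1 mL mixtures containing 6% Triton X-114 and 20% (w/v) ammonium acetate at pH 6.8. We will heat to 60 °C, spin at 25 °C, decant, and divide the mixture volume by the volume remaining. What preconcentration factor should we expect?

Volume, like iron, does not distinguish a product from its companions, so carryover raises the reading. The counterpart of the intact cells is a salty bottom layer, and because volume is the divisor, the factor will be too low. A 100 µL surfactant phase should give ten, but a hypothetical 100 µL beneath it would give five. The real excess must be measured.

With 20–30% ammonium acetate, this mixture holds its surfactant between two aqueous layers, and both must be removed.

1. Decant the top layer.
2. Reach the tube bottom with a microsyringe, slowly draw out the lower layer, and note its volume.
3. Calculate the factor from the surfactant phase alone, and then dilute that phase with ethanol.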